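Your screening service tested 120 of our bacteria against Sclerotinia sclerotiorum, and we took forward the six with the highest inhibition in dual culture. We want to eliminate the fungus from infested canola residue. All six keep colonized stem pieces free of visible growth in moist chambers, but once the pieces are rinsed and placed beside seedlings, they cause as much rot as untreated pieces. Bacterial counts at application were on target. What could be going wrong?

Most likely the bacteria suppress the fungus without killing it. Dual culture measures growth inhibition, so our ranking did not establish which strains could eradicate it. The likely causes, in order, are these:

1. The effect is fungistatic. Rinsing removes bacteria and their metabolites, letting growth resume, so you need to select for killing.
2. The bacteria never reach mycelium inside the stem. Shredding the residue, adding a wetter and extending contact may help.
3. Sclerotia survive in the pith. These usually call for a mycoparasite.

To distinguish these, split treated and untreated pieces and plate rinsed outer tissue, inner tissue and surface-sterilized, halved sclerotia separately on PDA with antibacterial antibiotics. Watch for two weeks at about 20 °C. Growth from all tissues points to fungistasis, growth only from inside to poor access, and growth only from sclerotia to their being the refuge.

I would then rescreen the 120 directly on colonized stem pieces for four to eight weeks, ranking by fungal survival after rinsing and confirming with your seedling assay. Keep the weak inhibitors in, since they may still kill, and good residue colonizers may produce no inhibition zone. Use at least two Sclerotinia strains, as killing may be strain-specific, with untreated and non-antagonistic bacterial controls as baselines.

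For a quicker check, replate mycelial plugs from two-week dual cultures on antibiotic PDA. No regrowth suggests killing, provided control plugs grow and no bacteria emerge, but confirm it in residue.

Include Coniothyrium minitans, sold as Contans, as a benchmark and fallback. It destroys sclerotia over weeks to months, though a substantial reduction is more realistic than elimination.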